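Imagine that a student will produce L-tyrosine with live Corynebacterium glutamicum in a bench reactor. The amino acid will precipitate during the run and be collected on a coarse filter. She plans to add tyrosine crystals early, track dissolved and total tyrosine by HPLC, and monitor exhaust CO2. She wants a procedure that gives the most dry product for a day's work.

**1. If the crystals remove a peak in dissolved tyrosine, has she improved the process?**

Not necessarily. In live cultures, seeding can remove such a peak without preventing a respiration dip or raising the titer, and it can make the broth clog a filter. Whether tyrosine behaves this way is untested here, so she should check before adopting seeds.

**2. What comparison does she need?**

She should run matched seeded and unseeded cultures, harvest them together, and immediately time equal volumes through identical filters at the same vacuum. Using fresh broth keeps storage from confusing the result. She should also compare total tyrosine in fully dissolved whole broth, subtracting the crystals she added.

**3. How should she act on the result?**

If only the seeded broth runs slowly, she should drop the crystals. If both run well, she should seed only for a higher titer. If both block, she should try harvesting earlier or separating the solid another way. With no time to compare, she should let tyrosine precipitate by itself and filter the broth fresh.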